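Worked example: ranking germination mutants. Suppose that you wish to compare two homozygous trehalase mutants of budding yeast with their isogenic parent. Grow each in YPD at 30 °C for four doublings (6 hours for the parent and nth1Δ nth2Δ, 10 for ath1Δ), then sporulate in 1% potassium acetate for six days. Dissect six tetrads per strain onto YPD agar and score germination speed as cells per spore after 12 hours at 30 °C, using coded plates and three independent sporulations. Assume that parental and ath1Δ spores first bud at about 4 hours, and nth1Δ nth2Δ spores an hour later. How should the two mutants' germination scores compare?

The ath1Δ mutant should score well below nth1Δ nth2Δ, even though it germinates sooner. The score ranks them the wrong way round.

Cells per spore at 12 hours depends both on when budding starts and on how fast the cells then divide. The precultures reveal the second quantity: four doublings in 6 hours is 1.5 hours each, whereas four in 10 hours is 2.5 hours each.

Assume that these rates roughly hold on YPD agar, and count doublings from first budding. The parent has 8 hours, or about 5.3 doublings, giving roughly 40 cells. The nth1Δ nth2Δ spores have 7 hours, or 4.7 doublings, giving roughly 25. The ath1Δ spores have 8 hours but manage only 3.2 doublings, giving roughly 9. A one-hour delay thus costs two-thirds of a doubling, while slow growth costs more than two. Coding and replication cannot remove that bias.

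To rank germination itself, inspect the spores every 15–30 minutes and record the time to first bud.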